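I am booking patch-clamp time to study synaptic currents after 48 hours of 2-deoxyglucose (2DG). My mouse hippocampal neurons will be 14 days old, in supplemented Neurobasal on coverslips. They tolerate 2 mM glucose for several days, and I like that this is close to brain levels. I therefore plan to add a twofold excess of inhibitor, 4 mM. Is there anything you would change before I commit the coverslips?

I would start with 10 mM glucose and 20 mM 2DG. Although that is five times more inhibitor, it can leave survival at control levels, whereas 2/4 mM risks killing neurons and leaving you to patch an unrepresentative set of survivors. Tolerance of 2 mM glucose may disappear once 2DG competes for its uptake and phosphorylation.

Use spare coverslips to test 10, 5 and 2 mM glucose in three ways: alone, with twice as much 2DG, and with twice as much mannitol. Match the density and medium volume of your recording cultures. After 48 hours, calculate death as propidium iodide-positive nuclei over Hoechst-positive nuclei, and subtract the corresponding mannitol value from each 2DG value. Repeat on independent preparations, because the evidence supports a direction better than any safe cutoff.

Take forward a mixture with no excess death, confirm survival at 72 hours, and verify an NADH/NAD+ drop after roughly two hours. Sparing the cells need not cost you the effect, since 10/20 mM can cut evoked excitatory currents by about half.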